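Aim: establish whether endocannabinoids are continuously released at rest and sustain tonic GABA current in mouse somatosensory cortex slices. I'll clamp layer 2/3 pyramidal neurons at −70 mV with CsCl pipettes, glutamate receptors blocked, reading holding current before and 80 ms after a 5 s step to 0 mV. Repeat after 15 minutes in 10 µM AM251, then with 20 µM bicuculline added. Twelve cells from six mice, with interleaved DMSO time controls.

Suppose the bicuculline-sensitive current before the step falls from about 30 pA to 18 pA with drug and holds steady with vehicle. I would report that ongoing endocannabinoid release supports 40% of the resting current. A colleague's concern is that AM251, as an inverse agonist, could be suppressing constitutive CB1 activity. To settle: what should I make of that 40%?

Let's imagine that the claim proves wrong although every control looked fine, and work backwards. DMSO excludes ordinary rundown, and bicuculline identifies the current as GABA-A mediated. Our 12 pA loss is therefore a drug effect. What neither control sees is whether an endocannabinoid was occupying CB1 before AM251 arrived.

We can draw two synapses. In one, continuously released ligand activates CB1. In the other, CB1 signals without ligand. AM251 silences both, and at 10 µM we should expect its inverse agonism to be engaged. Constitutive signalling would need to support only 12 pA to explain everything, or 6 pA to halve our estimate. We have no basis for excluding that much. If we were measuring a response triggered by depolarisation, its timing would argue for released ligand. Our claim concerns the current before the step, precisely where the two explanations are indistinguishable, so the 80 ms reading cannot rescue it.

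We should also ask whether CB1 is responsible at all. Blocking presynaptic CB1 usually increases GABA release, so a falling current needs another route, and 10 µM is high enough for off-target actions. Direct potentiation of GABA-A receptors by AM251 would go the wrong way to explain the fall, although it could distort its size.

So our colleague is right, and we can report only that 40% of the resting bicuculline-sensitive current is AM251-sensitive. Whether release contributes needs a further test. We would apply a neutral CB1 antagonist such as AM4113, and separately inhibit 2-AG synthesis with DO34, remembering that this spares anandamide. If ongoing ligand is responsible, the neutral antagonist should reproduce the fall and occlude AM251. If constitutive activity is responsible, it should do little alone but oppose AM251's effect. A fall that persists in CB1 knockout slices would be off-target.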